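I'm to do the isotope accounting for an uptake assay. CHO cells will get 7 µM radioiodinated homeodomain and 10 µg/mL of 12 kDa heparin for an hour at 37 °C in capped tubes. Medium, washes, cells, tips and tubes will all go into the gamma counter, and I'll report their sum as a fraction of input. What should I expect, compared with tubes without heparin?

I notice a many-site competitor heavily outnumbered by its target, an arrangement that can build particles which cells take up avidly. At eight proteins per chain, heparin might increase the cell counts severalfold, probably through endocytosis of aggregates.

To mislead me, though, that would have to affect the number I report, and I'm adding all the fractions together. Whatever the cells gain, the medium loses. Aggregates that stick to plastic get counted too, and clumping doesn't alter radioactive decay.

I expect recovery close to 100% with or without heparin. I'll count everything as usual, subtract background, and divide the sum by the input.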